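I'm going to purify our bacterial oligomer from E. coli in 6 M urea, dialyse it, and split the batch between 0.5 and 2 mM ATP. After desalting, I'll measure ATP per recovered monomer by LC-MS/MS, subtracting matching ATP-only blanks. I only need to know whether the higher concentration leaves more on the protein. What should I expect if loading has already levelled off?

Each reading totals everything retained, so a source missing from the blanks could inflate it. Indeed, a protein can keep traces of ATP, probably from its host, through urea and dialysis. That misleads when the whole reading is claimed as newly bound.

You, though, are taking a difference between portions of one batch. Both start with the same nucleotide per monomer, and subtracting that figure from each would leave their difference unchanged. If loading has levelled off, expect the two occupancies to agree within replicate uncertainty. A reproducible increase means that 2 mM leaves more on the protein. Run the comparison as planned.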